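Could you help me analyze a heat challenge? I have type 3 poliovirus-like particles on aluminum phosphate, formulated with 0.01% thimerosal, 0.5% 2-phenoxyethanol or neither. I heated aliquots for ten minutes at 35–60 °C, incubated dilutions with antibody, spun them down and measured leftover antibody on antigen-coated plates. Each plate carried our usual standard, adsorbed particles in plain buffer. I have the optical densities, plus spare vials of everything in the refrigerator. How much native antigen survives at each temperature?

Use those spare vials to give each formulation its own unheated reference, and repeat the challenge with references and heated aliquots diluted identically, side by side.

Your spin removes aluminum, but thimerosal stays dissolved and reaches the plate. There it can lower the maximum optical density (OD) and change the slope, apparently by affecting the coating antigen or antibody. Since low OD means more antigen, your usual standard could exaggerate survival. Phenoxyethanol is unlikely to do this at your concentration, but check.

1. Overlay the three unheated curves, fitted freely, and compare plateaus and slopes.
2. Describe each with OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration.
3. Hold that top, bottom and slope fixed for heated aliquots of the same formulation only, and confirm that they fit.
4. Report percent remaining as 100 × reference EC50/heated EC50.

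Keep all three formulations in one run, because half-loss temperatures can move a few degrees between days. Don't apply a correction factor to your old results, since the size of the bias isn't established.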